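A neurophysiologist might assume that the current removed by gadolinium is the sodium leak it was added to block. In low calcium and magnesium, however, it apparently also removes an unidentified opposing current, so the leak is underestimated. Any blocker reports the combined effect of everything it reaches.

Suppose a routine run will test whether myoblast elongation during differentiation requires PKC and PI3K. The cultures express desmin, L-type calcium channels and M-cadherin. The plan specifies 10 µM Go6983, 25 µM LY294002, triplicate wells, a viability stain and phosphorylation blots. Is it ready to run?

This plan also equates a drug's effect with one target's contribution. The kinases correspond to the leak, and L-type channels, which both drugs reportedly affect, to the second current. Here the side action could create two false requirements, as it probably does in bone cells. That remains a suspicion in myoblasts, but none of the listed controls can test it. Add these steps first.

1. Include an unrelated PKC inhibitor and wortmannin at up to 1 µM. Replenish wortmannin and check phospho-Akt.
2. Test the PKC activator PMA alone, for sufficiency.
3. Block the channels with nifedipine and diltiazem separately.
4. Assign a kinase only if independent perturbations agree. Otherwise, report drug sensitivity.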